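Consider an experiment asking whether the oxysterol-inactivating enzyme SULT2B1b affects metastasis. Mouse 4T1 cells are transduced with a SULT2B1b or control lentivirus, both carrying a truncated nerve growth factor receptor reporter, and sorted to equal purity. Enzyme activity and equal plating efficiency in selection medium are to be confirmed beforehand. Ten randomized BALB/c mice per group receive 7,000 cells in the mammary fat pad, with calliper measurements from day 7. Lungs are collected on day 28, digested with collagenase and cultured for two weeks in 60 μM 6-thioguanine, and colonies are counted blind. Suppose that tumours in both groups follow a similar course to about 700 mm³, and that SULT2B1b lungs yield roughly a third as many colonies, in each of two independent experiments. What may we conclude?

I start with what a colony represents. Because 4T1 cells resist 6-thioguanine and normal lung cells do not, the count reflects viable, clonogenic tumour cells recovered from the lung. Could SULT2B1b simply make those cells worse at growing in the dish? It would have to cut recovery or colony formation about threefold. Equal plating efficiency in selection medium largely removes that explanation, and I see no good reason for such a large selective loss during collagenase digestion.

Next I wonder whether the lungs merely received fewer cells because the primary tumours were smaller or being rejected. But both groups follow a similar course to about 700 mm³ and are sampled on the same day, and calliper error is unlikely to hide a difference big enough to explain this. The reporter could attract an immune response in BALB/c mice, but both groups carry it at equal purity. Sorted populations also make a single peculiar clone an unlikely cause.

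That leaves how far I can take the mechanism. Sulfating oxysterols could reduce LXR signalling or the recruitment of neutrophils that assist metastasis. However, SULT2B1b also sulfates cholesterol and other sterols, so confirming its activity doesn't identify the substrate that matters. Nor can one endpoint separate escape from the primary tumour, survival in blood, seeding and subsequent growth in the lung. These points limit my explanation of the effect without undermining the comparison.

I would conclude that SULT2B1b overexpression reproducibly lowers spontaneous lung metastatic burden in this 4T1 model, to roughly a third of control at day 28, without appreciably changing primary tumour growth. That means fewer clonogenic tumour cells in the lungs, which could reflect fewer or smaller deposits. Oxysterol inactivation is a plausible explanation, and establishing it would take further work, such as an inactive enzyme control, oxysterol measurements and a rescue experiment.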